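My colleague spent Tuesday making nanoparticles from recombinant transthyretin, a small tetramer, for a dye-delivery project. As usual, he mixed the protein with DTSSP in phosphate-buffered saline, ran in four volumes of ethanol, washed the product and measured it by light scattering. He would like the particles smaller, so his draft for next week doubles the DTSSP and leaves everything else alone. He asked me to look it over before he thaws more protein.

The proposed change may well take him the wrong way. While ethanol is crowding the protein, additional DTSSP can increase particle size, probably because it makes passing contacts between clusters permanent. Adjusting the ethanol volume is unlikely to compensate.

I recommend moving the crosslinker to after assembly. He should desolvate about 1 mL of 3 mg/mL protein alone, spin for 15 minutes at 15,000 × g, and sonicate the pellet into 1 mL of amine-free buffer. That suspension gets 5 mM DTSSP and an hour of stirring at 4 °C, followed by a 15-minute quench in 30 mM Tris, pH 7.4. A cold 30-minute spin at 20,000 × g and sonication into fresh buffer finish the job.

This advice has a narrow basis in a single protein, so he should run both orders of addition in replicate and read them in the same buffer. Electron microscopy will reveal any clumping. He also needs to track recovery, and restore a minimal early dose only if the unfixed cores dissolve.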